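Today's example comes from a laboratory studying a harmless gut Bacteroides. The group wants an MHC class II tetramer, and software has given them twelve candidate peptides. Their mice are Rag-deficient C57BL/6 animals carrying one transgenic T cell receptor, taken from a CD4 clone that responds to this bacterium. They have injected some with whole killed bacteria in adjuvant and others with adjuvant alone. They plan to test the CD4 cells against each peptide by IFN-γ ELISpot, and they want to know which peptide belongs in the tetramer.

Before approving this, recall when such a screen goes wrong. In an ordinary mouse, a whole bacterium probably divides the response among so many epitopes that cells for any one peptide are too scarce to count. Useful candidates then look negative. In that case, we immunize with the peptides to expand those cells, and put killed bacteria in the wells to test processing.

Now look at these mice. Essentially every T cell carries the same receptor, and we know that it responds to the bacterium. The response cannot be divided, so the group should carry on as planned.

First, collect draining nodes and spleens about twelve days after injection, and purify the CD4 cells.

Second, plate them with 300,000 irradiated naive splenocytes per well. Use a dilution series of CD4 cells, because responders may be numerous enough for their spots to merge.

Third, add each peptide separately at 25 µg/mL. Include wells with no antigen, an irrelevant peptide, killed bacteria and ConA, and treat cells from the adjuvant-only mice identically.

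Fourth, develop for IFN-γ after about 46 hours and subtract the no-antigen counts. Look for a peptide that clearly exceeds both the irrelevant peptide and its own counts in the control mice, and confirm it over a range of concentrations. If the bacteria stimulate the cells and no peptide does, the epitope is probably missing from the twelve.

Fifth, check the hit for a strong second binding register, which would make the reagent ambiguous. Order the tetramer and confirm that it stains the transgenic cells.

Finally, if it will be used in ordinary mice, colonize some and magnetically enrich the binders from their draining nodes. You want more CD44-high CD4 binders than in sham-treated animals, with hardly any CD8 staining.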